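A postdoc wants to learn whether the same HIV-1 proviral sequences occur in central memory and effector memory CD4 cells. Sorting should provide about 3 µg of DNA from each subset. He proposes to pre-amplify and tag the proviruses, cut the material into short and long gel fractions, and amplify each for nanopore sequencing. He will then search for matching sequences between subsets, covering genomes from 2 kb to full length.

The gel step should go. Finding a match requires recovering a sequence from both subsets, and only about a tenth of input copies come through even without fractionation. Further losses would hide real overlap. The step is also unnecessary, since bands from 700 bp to 10 kb remain when the unsorted mixture is amplified as follows.

He should keep six independent 500 ng reactions per subset, with six pre-amplification cycles and two tagging cycles, cleaning after each stage. Each reaction then gets ten cycles with LongAmp Taq and universal primers, using ten-minute extensions at 65°C. He should purify with 1.0× beads, put 10 µl of the 30 µl eluate into fresh reagents, and continue until four such rounds are complete. That yields enough to sequence.

After rejecting chimeric tag pairs, he should call consensuses from groups of 15 or more reads and deduplicate within each reaction. Read totals will not indicate clone size. He should proceed without the gel and report matches between subsets as shared sequences, leaving unmatched ones as detected in one subset only.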